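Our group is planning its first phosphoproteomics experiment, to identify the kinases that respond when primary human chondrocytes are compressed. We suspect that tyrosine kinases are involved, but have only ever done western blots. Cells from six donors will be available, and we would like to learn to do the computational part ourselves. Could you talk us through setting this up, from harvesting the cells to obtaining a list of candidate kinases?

I'd compare compressed and sham cells from each donor, choosing a timepoint by phosphotyrosine western (try 5, 15 and 30 minutes). Involve your mass spectrometry facility before harvesting.

Lyse immediately in 8 M urea with phosphatase inhibitors, including orthovanadate, snap-freezing any gel constructs first. Reduce, alkylate, dilute, digest with trypsin and desalt. Enrich 200 micrograms by Fe-IMAC and request data-independent acquisition. This captures little phosphotyrosine, so add antibody enrichment, ideally from at least 1 mg. If cells are scarce, TMT labelling lets you pool all twelve samples for enrichment.

Search with FragPipe, keeping localisation probabilities above 0.75. In R, log-transform, normalise and run limma with donor as a blocking factor. Rank kinases using KSEAapp and the Kinase Library, practising on public data first, then confirm candidates with inhibitors and westerns.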